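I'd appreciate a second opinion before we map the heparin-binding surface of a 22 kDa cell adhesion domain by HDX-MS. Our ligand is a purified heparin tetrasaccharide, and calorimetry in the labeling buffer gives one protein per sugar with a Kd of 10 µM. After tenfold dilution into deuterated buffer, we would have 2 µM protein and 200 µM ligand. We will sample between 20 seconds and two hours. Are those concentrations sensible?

Most people would begin by saturating the protein with ligand, and for your sample that is correct.

The approach can fail with long, unfractionated heparin, where several proteins crowd onto each chain, protection spreads and peptides go missing. Reports of that are inconsistent, so anyone using long chains should check with a deuterated titration beginning near five proteins per chain. You have a tetrasaccharide that binds a single protein, which removes the cause of that crowding. Holding back ligand would simply weaken your footprint.

Estimate occupancy as L / (Kd + L), where L is the free ligand concentration. With roughly 200 µM free, you get 200 / 210, or about 95%. Put 200 µM tetrasaccharide in the deuterated buffer and pre-equilibrate the protein with a similar free concentration, so that dilution does not lower occupancy.

Then collect your planned time course in replicate, with a ligand-free control matched for pH and salt. Review the spectra as you normally would, map the protected peptides onto the structure, and test the important residues by mutation.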